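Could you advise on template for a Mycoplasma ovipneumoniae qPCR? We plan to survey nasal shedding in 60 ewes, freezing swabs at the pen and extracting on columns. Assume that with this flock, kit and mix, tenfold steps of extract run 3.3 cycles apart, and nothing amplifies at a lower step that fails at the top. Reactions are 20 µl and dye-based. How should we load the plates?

Most people would worry about DNA decaying on the journey, but freezing at the pen takes care of that.

Your plan does resemble a troublesome kind, in which an extract of something dirty enters a sensitive enzyme reaction. If material arriving with the target slows the enzyme, a larger input can give a weaker signal. Sheep nasal extracts can do this so badly that a 1:10 dilution finds several times more positives.

That requires enough inhibitor for dilution to bring some relief, which would squeeze your steps closer than 3.3 cycles or rescue negative samples. You have the full spacing and no rescues, so dilution would only lose weak positives.

Load the extracts neat, at your mix's usual template volume, with the normal standards and blanks. Accept wells with the correct melt peak, and report them as detectable nasal shedding.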